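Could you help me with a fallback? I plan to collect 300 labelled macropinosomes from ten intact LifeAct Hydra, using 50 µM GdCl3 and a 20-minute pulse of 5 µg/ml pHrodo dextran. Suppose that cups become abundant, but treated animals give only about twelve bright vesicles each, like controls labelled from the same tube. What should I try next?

Most people would suspect spoiled dextran, but bright vesicles in your controls would show that the tube works.

Look instead at your reliance on an early stage to forecast a late one. Things can look promising until a further demand is made. Mutant plant chromosomes can seem repaired in the first meiotic division and then fragment in the second, probably because cohesion had concealed the breaks. Your cups have likewise yet to become visible vesicles, so chasing still more cups could waste animals and leave you near 120 vesicles.

Your supposed result is the one to expect. This dose markedly increases cups in intact Hydra without detectably increasing filled macropinosomes. Plan on the control yield, which means 25 animals, until a cargo assay justifies fewer. Nobody yet knows why the counts diverge. To investigate, film actin and dextran together, often enough to resolve a cup's roughly two-minute life, and score how many cups leave a filled vesicle. A pH-insensitive dextran should reveal any vesicles hidden by poor acidification.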